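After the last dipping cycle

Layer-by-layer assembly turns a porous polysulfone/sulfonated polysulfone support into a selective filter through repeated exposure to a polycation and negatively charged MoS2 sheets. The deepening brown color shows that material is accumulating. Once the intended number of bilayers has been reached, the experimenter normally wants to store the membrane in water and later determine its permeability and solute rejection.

Before storage, partially dry the rinsed membrane for 10 minutes at 60 °C. Although constant wetness guards against restacking, it can leave the film so weakly attached that pieces drift away in water. Avoid full dehydration, which collapses the support's pores. The permeability penalty is then moderate, at about a fifth with a nanosheet polycation and more with free polymer. These conditions are a starting point backed by limited visual observation, so confirm them by immersing dried and undried samples and checking for bare areas. They are unsuitable for spacer-free, vacuum-filtered MoS2.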